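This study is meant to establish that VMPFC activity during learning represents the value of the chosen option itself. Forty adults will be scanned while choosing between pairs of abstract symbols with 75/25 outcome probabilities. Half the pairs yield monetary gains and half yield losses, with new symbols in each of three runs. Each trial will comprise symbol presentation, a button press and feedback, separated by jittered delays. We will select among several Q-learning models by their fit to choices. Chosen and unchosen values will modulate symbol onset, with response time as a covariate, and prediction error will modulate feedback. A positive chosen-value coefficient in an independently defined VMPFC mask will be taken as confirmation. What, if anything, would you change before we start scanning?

The claim is that VMPFC represents chosen value itself, so I need to consider what else changes between trials with high and low chosen values. As people learn a gain pair, the chosen value rises, and so does their certainty that they are choosing correctly. People are also likely to feel surer with gains than with losses, even at equal accuracy. A region tracking only confidence could therefore produce the predicted positive coefficient.

Including unchosen value helps, but confidence is not simply the difference between two values, and any extra assurance in gain pairs would still load on chosen value. Response time absorbs some of this, although it is a noisy proxy that also reflects motor and attentional variation. The loss pairs offer useful leverage, since certainty can grow while expected value stays negative, but exploiting that requires a measure of certainty.

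Other worries seem smaller. Jitter and a separate prediction error regressor should keep feedback from masquerading as anticipation. New symbols in each run renew learning and weaken the link with scanner drift. Selecting the model on choices and defining the mask independently avoids circularity. Forty participants is reasonable, and modest errors in learning rate should not greatly alter the value regressors. None of these points addresses confidence, however, and it cannot be collected afterwards.

I would add a confidence rating on every trial, after the choice and before feedback, with its own jitter. Confidence would modulate symbol onset alongside both values and response time, without serial orthogonalisation, and confirmation would require chosen value to remain positive in that model. My one check before scanning would be a behavioural pilot, using its ratings and fitted values to simulate whether the two effects can be recovered separately. I am confident that the present design cannot support the specific claim, though I cannot tell whether the value effect will survive once confidence is included.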